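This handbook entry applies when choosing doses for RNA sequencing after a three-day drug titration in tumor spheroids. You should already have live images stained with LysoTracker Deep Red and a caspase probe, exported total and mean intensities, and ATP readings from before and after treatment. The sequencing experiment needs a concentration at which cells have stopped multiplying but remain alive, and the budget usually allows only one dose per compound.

1. Read total Deep Red as viable tissue, because it labels the living outer layers.
2. Look for arrest on the falling curve. Seeking a senescence peak fails because reduced size outweighs slight brightening.
3. Confirm that ATP falls similarly, with an EC50 within about twofold, since few models have been validated.
4. Choose a dose just below where final ATP equals pretreatment ATP, because higher doses probably kill.
5. Require intact spheroids with preserved mean intensity and little caspase signal, since a lower total alone cannot distinguish arrest from death.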